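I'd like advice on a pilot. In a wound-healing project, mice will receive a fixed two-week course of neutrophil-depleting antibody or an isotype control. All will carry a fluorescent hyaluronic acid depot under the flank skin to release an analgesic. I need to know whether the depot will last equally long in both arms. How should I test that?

You are using a treatment that removes most of a population, and survivors can keep a process running. That applies to these gels: some neutrophils still get in, and probably make enough oxidant to maintain breakdown. It causes an error when someone takes an unchanged lifetime to mean that neutrophils are unnecessary.

Your question, though, is about the antibody course itself. Whatever cells it spares in the pilot, it should also spare in the real experiment, so their activity belongs in your answer.

Simply run both arms with the intended wounds, doses and loaded depots. Normalize fluorescence to an early baseline, and compare times to half signal against a difference you have decided you can tolerate. If the confidence interval falls within that margin, use the same depot in both arms.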